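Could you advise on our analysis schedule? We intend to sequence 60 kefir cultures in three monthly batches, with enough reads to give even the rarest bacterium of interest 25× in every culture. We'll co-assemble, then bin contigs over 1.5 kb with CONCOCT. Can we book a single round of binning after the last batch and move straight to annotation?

With so many samples, I first ask how much data each receives. Dividing a budget can leave counts so small that sampling noise overwhelms their pattern. In CONCOCT, pseudocounts and logarithms then warp the profiles, and contigs can land in the wrong genomes. Reports of this are mixed, so it is something to test whenever you plan a shallow survey.

That failure needs coverage near zero, though, and your scarcest target has 25× everywhere. Your extra cultures supply well-measured abundance contrasts.

Book the single round after batch three. Give CONCOCT all 60 coverage columns, run the customary single-copy gene check for completeness and contamination, and go on to annotation.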